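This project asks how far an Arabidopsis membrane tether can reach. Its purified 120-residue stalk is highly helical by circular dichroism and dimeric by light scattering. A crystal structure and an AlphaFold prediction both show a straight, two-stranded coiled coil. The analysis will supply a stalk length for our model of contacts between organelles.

We will take reach from size-exclusion-coupled small-angle X-ray scattering, because two hairpins also have dimeric mass, and prediction can repeat a crystal's mispacking. The distance distribution's maximum dimension will give length. Plotting ln[qI(q)] against q², for intensity I and scattering vector q, will give the cross-sectional radius Rc = √(−2 × slope), using qRc below 1.3.

Roughly 180 Å with Rc of 8–9 Å will support a straight stalk. Half that length with 10–14 Å will suggest a folded-back, four-helix dimer. Until then, we will list reach as untested.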